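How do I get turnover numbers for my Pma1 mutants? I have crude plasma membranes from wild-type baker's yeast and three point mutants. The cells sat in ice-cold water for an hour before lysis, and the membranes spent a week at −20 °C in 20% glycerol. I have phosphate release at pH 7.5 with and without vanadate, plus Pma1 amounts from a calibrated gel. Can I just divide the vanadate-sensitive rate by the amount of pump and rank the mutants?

Best answer: Make new membranes first, because those rates may contain almost no Pma1 activity. An hour in water starves cells of glucose and costs about 80% of the activity. Frozen storage alone costs about half, even with glycerol, and the two together can leave nothing detectable. Your gel still counts inactive pump, while vanadate also inhibits other, oligomycin-sensitive ATPases. You could be ranking background.

Harvest without starvation, set aside portions for gels and protein assays, and measure activity that day. Run replicate wells with no inhibitor, 400 µM vanadate or 40 µM oligomycin, then calculate:

Pma1 rate = (total − rate with vanadate) − (total − rate with oligomycin).

This requires that your strains carry no oligomycin-resistant transporter variant. Divide the corrected moles of phosphate per second by moles of Pma1 to get an apparent turnover number. If a rate lies within replicate scatter, report it as undetectable.

The loss estimates rest on one strain lineage, so compare fresh and thawed portions of your wild type before trusting any stored material.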